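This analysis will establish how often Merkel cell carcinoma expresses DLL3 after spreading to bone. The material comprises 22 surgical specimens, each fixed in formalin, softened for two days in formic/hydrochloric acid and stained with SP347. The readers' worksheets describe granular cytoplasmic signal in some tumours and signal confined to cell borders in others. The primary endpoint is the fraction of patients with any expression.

Counting every stained tumour and calling the total a conservative minimum would be the natural first analysis. However, prolonged strong acid can create membranous SP347 staining in negative cells as well as weaken real staining. We will therefore count granular cytoplasmic staining as positive and list membranous-only cases separately as "indeterminate, possible decalcification artefact", regardless of extent. They will not be called negative, because true signal may have been erased. Undecalcified tumour, preferably from the same lesion, will decide their status. The supporting evidence is thin and cell-line based, so we will apply no correction factor.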